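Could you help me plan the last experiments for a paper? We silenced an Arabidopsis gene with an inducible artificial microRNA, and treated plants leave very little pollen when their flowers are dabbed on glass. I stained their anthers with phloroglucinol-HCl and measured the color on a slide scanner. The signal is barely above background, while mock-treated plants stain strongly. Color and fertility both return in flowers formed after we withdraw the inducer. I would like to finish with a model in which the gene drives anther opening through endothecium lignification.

Pale anthers that shed little can arise because a defective wall traps the pollen, or because wall chemistry changes while the pollen dies inside an anther that opens normally. Phloroglucinol mainly detects coniferaldehyde residues, so even a well-lignified wall can read near background on your scanner. Recovery after withdrawal fits both explanations, as complementation would, because one gene can affect two traits independently.

Compare induced plants with mock-treated plants and inducer-treated wild type, using at least three biological replicates. The first two steps decide your model.

1. Section buds and fresh flowers at anther stages 11 to 13 and stain with toluidine blue. Look for an open septum at stage 12 and an open stomium at stage 13. Follow pollen numbers throughout, since they may fall only after stage 11.

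2. Apply Alexander stain to intact anthers. Grains with cytoplasm turn purple, and aborted ones leave collapsed green walls. Your dabs on glass cannot distinguish retained pollen from missing pollen.

3. Check surviving grains for three nuclei with DAPI, and test their germination in vitro.

4. Image the endothecium of cleared anthers by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm with fixed settings. Retained autofluorescence suggests altered lignin composition, which would need chemical confirmation. Loss of both signals supports reduced deposition.

5. Put wild-type pollen on induced pistils, where failure to set seed would reveal a female defect. If you also have a mutant allele, cross heterozygotes reciprocally with wild type. Fewer than 50% heterozygous progeny indicates a gametophytic effect.

Keep dehiscence in the model only if anthers stay shut or open late with pollen inside. If they open on time around collapsed grains, report pollen abortion and describe the staining separately. Until you have looked, even "likely impairs opening" goes beyond your data.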